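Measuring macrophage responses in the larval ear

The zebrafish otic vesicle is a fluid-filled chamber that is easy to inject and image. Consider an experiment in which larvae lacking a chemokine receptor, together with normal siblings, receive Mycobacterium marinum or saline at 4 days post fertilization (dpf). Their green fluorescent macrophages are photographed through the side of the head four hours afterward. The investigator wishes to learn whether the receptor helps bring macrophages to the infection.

Where recruited macrophages end up depends on the larva's age. At 3 dpf they can be counted within the vesicle, whereas at 4 dpf they enter less readily and cluster around it. An interior count in these older larvae therefore misses responding cells and may make an important receptor seem dispensable.

The appropriate region is the vesicle together with a band of adjacent tissue. To size the band, plot macrophage density against distance from the wall in a pilot of infected and saline-injected wild types. Place its edge where the curves converge, and hold that width constant. Record both compartments and add them. Net recruitment for each genotype is its mean infected total minus its mean saline total, which corrects for resident and wound-attracted cells.

Because this age effect has been described only qualitatively, the size of the undercount is unknown. Confirm the region by filming several larvae between one and five hours after injection, and try slightly different widths. An investigator who wants to count only the interior should inject at 3 dpf.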